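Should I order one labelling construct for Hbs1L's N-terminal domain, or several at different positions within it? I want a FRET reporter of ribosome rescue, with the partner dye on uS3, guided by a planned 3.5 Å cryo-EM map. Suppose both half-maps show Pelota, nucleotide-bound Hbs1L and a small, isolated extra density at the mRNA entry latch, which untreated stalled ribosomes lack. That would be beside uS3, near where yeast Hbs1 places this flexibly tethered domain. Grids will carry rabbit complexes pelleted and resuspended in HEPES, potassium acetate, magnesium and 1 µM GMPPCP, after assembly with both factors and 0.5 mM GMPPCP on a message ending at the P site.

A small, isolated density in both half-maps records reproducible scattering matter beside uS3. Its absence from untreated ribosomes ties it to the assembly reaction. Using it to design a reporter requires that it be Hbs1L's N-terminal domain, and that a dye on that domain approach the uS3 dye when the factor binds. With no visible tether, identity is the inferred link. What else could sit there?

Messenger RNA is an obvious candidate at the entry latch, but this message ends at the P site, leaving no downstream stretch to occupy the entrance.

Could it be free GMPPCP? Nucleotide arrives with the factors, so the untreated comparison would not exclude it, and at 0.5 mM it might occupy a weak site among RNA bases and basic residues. The short message has left exactly that kind of surface vacant. A compact, unconnected feature also suits a 0.5 kDa nucleotide better than a folded domain of several kilodaltons, unless most of the domain is disordered.

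The open question is whether resuspension at 1 µM would clear the site. That depends on affinity, release rate and the liquid carried over with the pellet, none of which I can derive from the plan. It has been found experimentally that an empty latch can still hold GMPPCP-like density after pelleting and a large dilution. Support for that identification is thin, but it is a real risk, and extra dye positions within the domain would all rest on the same doubtful assignment.

Hold the order until GMPPCP has been tried in the density. Look for a flat, stacked base and phosphates near basic residues or magnesium, and check the fit against the half-map not used for refinement. Unless the feature proves too large for nucleotide and shows the domain's fold, leave it out of the design and put the dyes on the resolved Hbs1L core and an adjacent ribosomal protein.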